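Bacteriophages recovered from acid-washed mammalian cells are easily read as phages that got inside. Yet those that grip the surface sugar polysialic acid can stay attached through the wash, and they form plaques just as internal ones do. Any incomplete clearing of a surface can pass for entry.

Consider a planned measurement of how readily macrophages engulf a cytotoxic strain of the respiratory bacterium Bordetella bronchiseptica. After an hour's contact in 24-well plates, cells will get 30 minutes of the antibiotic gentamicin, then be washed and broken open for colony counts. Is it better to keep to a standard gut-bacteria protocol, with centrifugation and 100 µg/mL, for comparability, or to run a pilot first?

Once again, "inside" means whatever outlasts a treatment, so every failure of that treatment is scored as uptake. Gentamicin stands in for the acid, and adherent bacteria for the clinging phages. With true recovery as low as 0.01% of input, rare survivors can inflate the result severalfold.

Choose the pilot. The phages can be coaxed off with soluble sugar, but this assay depends on killing, and limited evidence puts the necessary 30-minute dose near 1 mg/mL, ten times the standard. Treat the full inoculum without macrophages at 0.25 to 2 mg/mL, wash, plate it all, and adopt the lowest dose that consistently yields no colonies. Skip centrifugation too, since it speeds the cell damage that exposes engulfed bacteria to the drug.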